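Dear Student,

Circuit designers use models to predict how far a repressor will lower expression from T7 promoters in E. coli. Simple models promise too much, because output persists even with repressor in excess, possibly through brief access after DNA replication. The stronger the promoter, the higher that floor.

Microbiologists get a similar surprise when moving a tetracycline-controlled switch from E. coli into Pseudomonas putida. It can be almost fully active without inducer, perhaps because too little repressor is made. Both cases show that having a repressor present doesn't establish silence.

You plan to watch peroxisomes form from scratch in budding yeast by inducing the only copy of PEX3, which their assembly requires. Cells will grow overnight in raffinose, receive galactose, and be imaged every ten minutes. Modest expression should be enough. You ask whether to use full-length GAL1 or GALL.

Your starting point is defined by a gene being off, and what escapes repression can do real work if it has hours to act. Your overnight culture is like the uninduced Pseudomonas. A little Pex3 could build peroxisomes beforehand, and you would report their growth as rapid formation from nothing.

Don't take from the T7 example that the weaker promoter is safer. Here GALL, with about 2% of GAL1's induced strength, is the leakier in raffinose. It retains only half of a pair of Gal4 sites, which probably prevents complete repression by Gal80.

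Choose GAL1, and shorten the pulse if necessary. Verify its baseline in your raffinose medium with a stable, single-copy reporter, corrected for autofluorescence. Since fluorescence can miss traces, also confirm that your uninduced cells look like a PEX3 deletion.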